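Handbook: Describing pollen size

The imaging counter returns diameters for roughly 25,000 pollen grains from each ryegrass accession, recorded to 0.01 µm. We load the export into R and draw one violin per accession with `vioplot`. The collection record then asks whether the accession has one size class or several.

Never complete that field from a single bulge. Default `vioplot` can merge equal classes about 2.5 within-class standard deviations (SD) apart, even with this many grains.

1. Run `diptest::dip.test(diameter)`, because it needs no smoothing. A small p-value is evidence against one mode, whatever the violin shows. Use the raw export, since heavy rounding distorts the test.
2. Compare `DataVisualizations::MDplot` with a finely binned histogram. Both can retain a valley that the violin fills. Distrust small ripples, which MDplot can exaggerate.
3. Overlay a Gaussian centred on the median with SD = IQR/1.349. Shoulders or a flat top can suggest a mixture before the test responds.
4. Simulate one class, then two classes 2 to 3 SD apart, at your grain count. Plot them and repeat the test about 100 times per setting to learn your sensitivity. Unequal classes generally need wider separation.
5. Record the test and plotting function. If nothing appears, enter "no evidence of multimodality" with the detectable separation, since closer classes remain possible.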